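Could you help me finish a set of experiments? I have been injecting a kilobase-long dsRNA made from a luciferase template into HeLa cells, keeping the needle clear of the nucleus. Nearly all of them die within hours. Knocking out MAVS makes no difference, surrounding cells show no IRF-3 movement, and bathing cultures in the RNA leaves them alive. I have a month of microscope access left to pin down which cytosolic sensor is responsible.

Your bathing control was done in cells that were still making protein. They could replenish cFLIP and hold caspase 8 in check. Injected cells lose that protection when PKR stops translation, so an endosomal signal could be helping to kill them. The surrounding cells cannot tell you whether it is.

Spend most of your month injecting TRIF, PKR and double knockouts alongside the parental line. Score each cell repeatedly between hours 3 and 24, because a final count can conceal partial rescue. I would expect some protection from removing TRIF and essentially complete protection from removing both.

Next, give parental cells six hours in either 20 mM ammonium chloride or 20 µM chloroquine before injection. Better survival with intact G3BP1/TIAR granules would implicate acidic endosomes while showing that PKR still responds.

Then repeat your bathing control after cFLIP knockdown, which should make the RNA harmful.

These drugs are nonspecific, so naming TLR3 will take its own knockout. For now, write only that cytoplasmic delivery induced apoptosis.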